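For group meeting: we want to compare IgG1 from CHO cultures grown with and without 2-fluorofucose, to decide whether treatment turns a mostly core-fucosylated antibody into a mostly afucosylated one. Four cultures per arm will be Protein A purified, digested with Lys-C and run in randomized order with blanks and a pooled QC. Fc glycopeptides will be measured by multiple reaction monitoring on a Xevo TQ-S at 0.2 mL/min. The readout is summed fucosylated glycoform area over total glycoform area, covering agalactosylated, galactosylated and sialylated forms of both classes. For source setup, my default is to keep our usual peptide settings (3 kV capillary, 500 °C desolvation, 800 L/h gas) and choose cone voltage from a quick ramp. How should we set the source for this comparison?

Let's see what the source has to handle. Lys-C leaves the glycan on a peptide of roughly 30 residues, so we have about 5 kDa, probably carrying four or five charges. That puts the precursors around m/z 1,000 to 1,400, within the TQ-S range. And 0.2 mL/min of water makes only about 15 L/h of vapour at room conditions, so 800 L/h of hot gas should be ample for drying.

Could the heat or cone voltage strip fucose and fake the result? Glycans can certainly break in the source. First principles won't tell us which setting is responsible, but limited experimental evidence on the TQ-S points to desolvation heat and gas flow more than the cone. So your defaults may cause some breakage, which would show as a smaller glycoform's signal at its sialylated parent's retention time.

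For your comparison, though, what counts is which sugar comes off. Sialic acid and other antenna residues leave more readily than core fucose, and a molecule that sheds them stays in its fucosylation class. You're summing within each class, so the damage mostly moves signal between terms of the same sum. Whatever escapes your transitions should come from both classes in similar proportions.

Unequal response shouldn't trouble us either, since the classes share a peptide and differ by one neutral sugar. Even a twofold bias against fucosylated forms would turn 90% and 10% into about 82% and 5%, leaving the switch obvious. Randomization, the pooled QC and blanks already cover drift and carryover.

So stay with 3 kV, 500 °C and 800 L/h, take whichever cone voltage gives the best signal, and use those settings for all eight cultures.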